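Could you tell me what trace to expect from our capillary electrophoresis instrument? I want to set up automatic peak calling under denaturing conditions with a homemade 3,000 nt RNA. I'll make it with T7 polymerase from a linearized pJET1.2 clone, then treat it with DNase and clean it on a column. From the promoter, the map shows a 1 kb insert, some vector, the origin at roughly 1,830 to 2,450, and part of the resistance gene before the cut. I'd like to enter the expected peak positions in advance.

Expect a peak near 3,000 nt and a second substantial peak somewhere between 1,830 and 2,450 nt. T7 transcription across the origin of a pJET1.2 derivative gives an RNA that ends inside the origin as well as the run-off. In a standard 37 °C reaction, plan on roughly half of the transcripts being short. Both RNAs are in the tube before it reaches the instrument, and an ordinary cleanup column retains both.

Here is how I would proceed.

1. Leave the detection window wide for the first run. A narrow window around 3,000 nt could exclude the second product, while forcing the tallest peak to be called 3,000 nt could mislabel it.
2. Decide whether you need the full length. If about 1,750 nt will do, end the template there with a complete digest or a reverse primer. That keeps the origin out of the transcript.
3. If you need 3,000 nt, cut separate samples just before the origin, at your planned site and at another site beyond the origin. Transcribe them side by side and treat with DNase.
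4. Compare the denatured RNAs against an RNA ladder, on the instrument or a denaturing gel. The origin is implicated if the two longer templates share a short product that maps within it, and the early cut replaces that product with a slightly shorter run-off. If your conditions give only run-off RNA, keep your template.
5. If the short product appears, first try adding about 1.3 kb of insert so that a 3,000 bp transcribed region ends before the origin, or switch to an origin-free template. Check the new RNA, since added DNA may bring its own stops.
6. If you cannot redesign, gel-purify the full-length RNA.

Set your automatic peak window using the preparation that gives one peak of the intended size.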